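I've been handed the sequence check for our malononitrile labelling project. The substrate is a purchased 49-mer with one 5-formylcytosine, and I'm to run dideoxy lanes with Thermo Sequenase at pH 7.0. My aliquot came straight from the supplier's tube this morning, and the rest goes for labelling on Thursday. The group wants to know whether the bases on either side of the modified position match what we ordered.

Does my nucleotide mix need adjusting? I remember that this polymerase pauses at neutral pH after inserting A opposite the malononitrile adduct, and that cutting dATP while boosting dGTP helps it through. That requires the adduct, though, and my aliquot has never met malononitrile. Plain 5-formylcytosine pairs with G and should be copied much like C.

I'll use our normal dNTP and terminator mixes, run the four usual lanes and compare the read with the order sheet. I expect the modified position to show up in the ddGTP lane.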